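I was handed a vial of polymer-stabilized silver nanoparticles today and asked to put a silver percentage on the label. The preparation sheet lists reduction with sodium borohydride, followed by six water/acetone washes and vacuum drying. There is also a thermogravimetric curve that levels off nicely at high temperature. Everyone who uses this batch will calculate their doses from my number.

That level stretch only tells me that nothing more is leaving. Spent borohydride becomes sodium borate, which would stay behind too. Six washes don't reassure me, since whatever salt the water dissolves, the acetone can drop back onto the particles. For now I can only label the residue percentage as "at most."

I'll digest a weighed sample in nitric acid, titrate the silver with thiocyanate, and report silver mass divided by sample mass. If that matches the residue, good. If it comes out lower, I'll request boron and sodium measurements.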